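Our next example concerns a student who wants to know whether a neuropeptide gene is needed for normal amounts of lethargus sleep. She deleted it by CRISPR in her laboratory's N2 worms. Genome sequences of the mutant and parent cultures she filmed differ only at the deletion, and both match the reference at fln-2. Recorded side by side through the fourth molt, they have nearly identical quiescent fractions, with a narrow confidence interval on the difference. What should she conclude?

She should accept the direct comparison and report that the gene is not required for normal total lethargus quiescence under these conditions. For each worm, she divides quiescent frames by all frames in ten-minute windows and summarizes across lethargus. She then gives the genotype difference and its confidence interval, with animals as the replicates.

When would that reasoning fail? It fails when a mutant brings along other variants that its control lacks. The stock-center ceh-17(np1) strain carries fln-2(ot611), for instance, and either that allele or something else in the stock conceals a quiescence deficit. With such a strain, you genotype and outcross before believing a normal total.

Our student's two cultures, however, differ only at the deletion, and both have normal fln-2. Outcrossing has nothing to remove, so she can go ahead and write.

She should include the usual measures of lethargus length, bout durations and transitions. If she later wants to make a claim about homeostasis, she can test whether longer motion bouts lead to longer sleep bouts, a relationship impaired in ceh-17 mutants before and after outcrossing. Her question about the amount of sleep is already answered.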